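Lung organoid protocols aim to supply living gas-exchange cells for study. Combining a fate-switching drug with withdrawal of growth signals gives strong markers but, for unknown reasons, can leave unhealthy clumps that resist separation. The drug in complete medium is the better choice for live cells. In general, the most forceful treatment need not give the most usable product.

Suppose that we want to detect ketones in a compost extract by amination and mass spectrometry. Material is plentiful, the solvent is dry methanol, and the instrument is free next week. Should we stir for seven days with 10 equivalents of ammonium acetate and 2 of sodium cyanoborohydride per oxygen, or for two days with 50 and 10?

The second option relies on intensity, which can carry a process beyond its best output. Heavy dosing is the counterpart of growth-signal withdrawal, and amines are the usable cells, so ketones could go undetected.

Choose the first. In river organic matter, the larger dose roughly halves the nitrogen-containing signal, also without known cause. A week at the smaller dose lifts conversion from about a third to a half, while losing some carbon, which is affordable here. For compost this remains a suspicion. Check it by running 2/0.4, 10/2 and 50/10 equivalents for equal times with reagent-free controls. If the pattern carries over, nitrogen-containing signal and extracted nitrogen should both peak in the middle. Adopt whichever dose maximises them.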